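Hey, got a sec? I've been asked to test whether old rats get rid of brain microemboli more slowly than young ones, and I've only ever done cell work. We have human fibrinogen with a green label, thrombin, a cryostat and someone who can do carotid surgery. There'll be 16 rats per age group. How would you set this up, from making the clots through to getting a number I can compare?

I'd compare the fraction of emboli remaining within hours, since rats can clear small fibrin clots by 24 hours, leaving nothing to compare. Speed may vary with preparation, so pilot the dose and timing (0, 1, 3, 6 and 24 hours) in spare rats. Then take eight rats per age immediately after injection and eight when young rats retain about half.

Clot 5 mg/mL fibrinogen with 2 U/mL thrombin and 5 mM calcium for an hour at 37°C. Sonicate briefly, sieve to 20 to 40 µm and count. Add a small, fixed number of far-red polystyrene beads, which persist and distinguish clearance from failed delivery. With ethics approval, anesthesia and analgesia, inject roughly 5,000 freshly resuspended fragments in 200 µL into the internal carotid, alternating ages within each batch.

Fix, cryoprotect in 30% sucrose, cut at 40 µm and count both particles in every tenth section blind, excluding rats with few or no beads. Old brains contain autofluorescent lipofuscin, so exclude green spots that also glow red.

Divide the late by the early clot-to-bead ratio for each age, remembering that fragmentation can inflate it. Test the age by time interaction with negative binomial regression, using log bead count as an offset.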